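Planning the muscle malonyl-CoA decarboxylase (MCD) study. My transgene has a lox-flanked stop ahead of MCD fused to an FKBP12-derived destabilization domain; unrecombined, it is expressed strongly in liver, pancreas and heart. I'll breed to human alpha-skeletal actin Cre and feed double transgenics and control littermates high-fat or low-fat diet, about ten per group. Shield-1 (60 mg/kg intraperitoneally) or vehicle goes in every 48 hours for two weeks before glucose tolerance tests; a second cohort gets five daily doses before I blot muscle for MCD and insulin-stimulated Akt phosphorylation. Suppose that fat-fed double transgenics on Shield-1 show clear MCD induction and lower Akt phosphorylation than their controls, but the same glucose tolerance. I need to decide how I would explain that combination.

Shield-1 reaches the whole body, and the construct is active in liver, pancreas and heart, so could MCD there be responsible? It would take substantial readthrough of the stop or recombination in those organs. Stop cassettes are normally tight, and skeletal actin Cre is largely restricted to skeletal muscle, with no appreciable activity expected in liver or pancreas. Any readthrough would also occur in transgene-bearing, Cre-negative littermates given Shield-1. A trace in heart would hardly alter glucose tolerance, and both the MCD induction and the Akt change are measured in muscle itself. Leak is an unlikely explanation.

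The two results are physiologically compatible. MCD lowers malonyl-CoA, releasing CPT1 and increasing mitochondrial fatty acid entry. In fat-fed muscle, this could outstrip complete oxidation and impair insulin signalling. However, glucose transport needs only partial Akt activation, so phosphorylation can fall without much loss of uptake. Glucose tolerance also depends on insulin secretion, hepatic output and insulin-independent disposal, and the fat-fed controls are already impaired. Insulin measurements during the test would show whether extra secretion compensates. Since the cohorts had different dosing schedules, I will state each result at its own time point.

My explanation will be that acute MCD induction in skeletal muscle blunts local insulin signalling in fat-fed mice, while two weeks of induction neither rescues nor measurably worsens whole-body glucose tolerance, probably because of signalling reserve and systemic compensation.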